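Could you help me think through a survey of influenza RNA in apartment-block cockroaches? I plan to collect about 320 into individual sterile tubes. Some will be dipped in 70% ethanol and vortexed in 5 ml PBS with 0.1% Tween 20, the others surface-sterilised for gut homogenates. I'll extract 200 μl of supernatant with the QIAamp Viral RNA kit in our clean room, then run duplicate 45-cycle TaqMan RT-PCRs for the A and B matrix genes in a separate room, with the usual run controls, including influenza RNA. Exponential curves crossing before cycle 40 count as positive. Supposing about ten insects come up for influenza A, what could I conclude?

With ten positives in 320 and influenza RNA being handled as a control, I would first ask whether stray template could explain them. Appreciable contamination of the PBS, kit reagents or master mix would light up much of a batch, and contaminated mix would also show in the no-template wells. Trace contamination during plate setup tends to give isolated late wells that fail to duplicate. To mimic ten convincing positives, template would have to enter those particular samples while sparing the other 310 or so and your negative controls. With individual tubes and extraction kept apart from amplification, that is unlikely, and influenza is not a normal background contaminant of these reagents. If the controls behave and the duplicates agree, I would accept the result.

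The two preparations tell you where the RNA was. A positive wash points to material on the outside of the insect, since an ethanol dip inactivates influenza without necessarily removing its RNA. A positive gut after surface sterilisation points to ingestion. The assay detects a short piece of the matrix gene, so it does not establish subtype, infectivity or transmission.

You could conclude that about 3% of the sampled cockroaches carried detectable influenza A RNA, with a rough 95% interval of 1.5–6% if the insects are treated as independent. Report the surface and gut rates separately, each with its own denominator.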